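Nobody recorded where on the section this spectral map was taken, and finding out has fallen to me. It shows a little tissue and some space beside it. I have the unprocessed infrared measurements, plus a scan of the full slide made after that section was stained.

My score has to know what empty means. Mutual information (MI) rewards even tissue paired with glass, so background-rich windows can win despite a separate background label. I'll flag weak raw absorbance and near-white scan pixels as background, equalize pixel sizes, and cluster everything else. Each placement gives MI including background, a shared-background fraction b, and a tissue–background fraction m. I'll take the highest restricted mutual information, MI + m·log(0.75) + b·log(1 + 0.25m/b), using one base and dropping the last term at b = 0. Tissue pairings stay unconstrained. Then I'll inspect the overlay.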